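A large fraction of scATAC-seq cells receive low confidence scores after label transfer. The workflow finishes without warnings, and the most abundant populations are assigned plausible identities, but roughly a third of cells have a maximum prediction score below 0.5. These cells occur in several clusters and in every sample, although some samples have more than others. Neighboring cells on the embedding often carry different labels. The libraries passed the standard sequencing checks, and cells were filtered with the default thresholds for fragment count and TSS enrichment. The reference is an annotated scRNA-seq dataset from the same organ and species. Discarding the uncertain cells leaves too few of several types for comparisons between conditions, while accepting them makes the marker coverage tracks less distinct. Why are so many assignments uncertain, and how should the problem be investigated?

My best bet is that closely related reference labels are splitting the score, since sparse ATAC data distinguish subtypes poorly. Check each cell's top two labels. If they are relatives, sum their scores and use the broader identity.

If unrelated labels compete, plot confidence against fragments, TSS enrichment and doublet score for each sample. Weak signal calls for stricter filtering, while high counts with mixed markers suggest doublets to remove. Good cells forming coherent uncertain groups suggest missing reference states, which need manual annotation or a better reference, ideally nuclear RNA or a multiome bridge. If you use a bridge, try gene activity as its ATAC input, since it is less sparse than peaks and may label more accurately. Compare both on held-out multiome cells.

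For comparisons, label marker-supported clusters and pseudobulk by sample. Repeat with and without uncertain cells, and check their frequency by condition, because discarding them could bias your result.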